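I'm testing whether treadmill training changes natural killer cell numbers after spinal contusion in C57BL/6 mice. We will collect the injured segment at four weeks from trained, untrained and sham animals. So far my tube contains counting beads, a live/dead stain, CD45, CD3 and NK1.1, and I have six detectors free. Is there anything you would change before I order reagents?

Fill those detectors with CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a, and classify myeloid cells before you examine NK1.1. In another damaged cord, that of symptomatic SOD1-G93A mice, NK1.1 can turn up on microglia and CD45-high F4/80+ cells. The microglia seem to make it themselves, as their Klrb1c RNA goes up. If contusion does likewise, training could shift your readout just by altering myeloid cells, while NK and other innate lymphoid numbers stay flat.

Set aside CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and any further F4/80+ myeloid cells. From the rest, take CD3−NK1.1+NKp46+CD49b+ cells as your endpoint, using CD49a to flag type 1 innate lymphoid cells. Keep CD11b+ lymphocytes, which include mature NK cells. Use the beads to obtain NK1.1+ counts for every compartment, each with its own background cutoff, so you can see which one training changes.

The ALS observations are not consistent between laboratories and may not carry over to trauma. Pilot a few injured cords, see where the NK1.1+ events fall, and check sorted myeloid cells for Klrb1c.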